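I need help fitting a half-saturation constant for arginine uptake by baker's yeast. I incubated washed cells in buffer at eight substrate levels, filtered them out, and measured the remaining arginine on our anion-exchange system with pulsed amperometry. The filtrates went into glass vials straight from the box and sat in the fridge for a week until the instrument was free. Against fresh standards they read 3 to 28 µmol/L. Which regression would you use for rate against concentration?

Each reading combines arginine with anything else that leaves the column almost unretained. Unwashed glass contributes such a peak, perhaps 2 to 3 µmol/L after a refrigerated week, and fresh standards cannot cancel its growth. This shifts your concentration axis upward and can inflate the constant. The size is poorly established, so first store pure water in your vials for a week, inject it, and convert the peak to apparent arginine, b. If any true concentration is below 20b, repeat the experiment using polypropylene throughout. Then fit v = Vmax × C/(Km + C) by nonlinear regression.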